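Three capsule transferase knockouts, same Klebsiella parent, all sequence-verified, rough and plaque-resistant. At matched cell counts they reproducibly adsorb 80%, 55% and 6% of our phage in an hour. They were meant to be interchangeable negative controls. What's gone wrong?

Probably nothing went wrong with the constructions. Blocking different steps of capsule synthesis can leave different surfaces, and neither roughness nor plaque resistance proves that the receptor is gone.

My first bet is residual capsule material on the 80% and 55% strains. Losing a transferase can leave sparse or altered polymer that still binds phage. This may happen even without the initiating transferase WcaJ, though not in every strain, so check yours. Next, the mutants may differ in exposed LPS or outer membrane proteins that the phage can bind. Late blocks also trap the lipid carrier shared with O-antigen synthesis and select for suppressors, which sequencing only the target would miss.

The quickest test is to pretreat cells with the phage's depolymerase, or another for that capsule type, and repeat the adsorption. Loss of binding implicates residual capsule. Also compare extracts from equal cell numbers on gels stained with Alcian blue and silver, which will show LPS changes too. Large polymer in just the two binders would fit, though Alcian blue is not capsule-specific. If capsule is absent, sequence the whole genomes and complement each knockout.

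Include the parent and a cell-free tube, and titre filtered supernatants at 5, 10, 20 and 60 minutes, since binding to residual polymer can be slow. Stop the parent before progeny emerge. Diluting a parallel sample a hundredfold before separation shows whether binding is reversible.

Meanwhile, use the 6% strain as your negative control, since that is within ordinary plating error of zero. If you need another, try a clean deletion of the initiating transferase (WcaJ or WbaP), but check its gel and one-hour adsorption before relying on it.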